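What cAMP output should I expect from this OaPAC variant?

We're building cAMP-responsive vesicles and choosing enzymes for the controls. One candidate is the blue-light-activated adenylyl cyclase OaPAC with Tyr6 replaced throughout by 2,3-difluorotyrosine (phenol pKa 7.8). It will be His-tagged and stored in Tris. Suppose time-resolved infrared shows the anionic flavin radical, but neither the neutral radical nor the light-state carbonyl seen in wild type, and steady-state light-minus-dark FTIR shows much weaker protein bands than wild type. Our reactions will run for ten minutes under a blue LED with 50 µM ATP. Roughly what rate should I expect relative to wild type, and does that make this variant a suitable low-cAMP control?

The case for a low-output control rests entirely on spectroscopy, and neither measurement reports catalysis. The anionic radical shows that electron transfer occurs. The missing neutral radical could mean that proton transfer fails, but an intermediate also goes unseen when it decays faster than it forms. The missing light-state carbonyl is stronger evidence, although it establishes only that the yield per flash is below detection.

That distinction matters over ten minutes of illumination. An unproductive flavin returns to its ground state almost immediately and can be excited again, whereas the signalling state lasts for seconds. A small quantum yield can therefore sustain a substantial active population, and once wild type approaches light saturation, further photons narrow the gap.

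The steady-state protein bands are weak but present, which suggests that some light-driven change does reach the protein. Their amplitude could reflect lower occupancy or a smaller structural rearrangement. Lower occupancy would reduce output, but the motions dominating an amide difference spectrum need not be those required for catalysis. Scaling the rate to those bands is unjustified.

The remaining conditions do not secure a low rate either. A pKa of 7.8 permits considerable ionisation in ordinary Tris buffer, but burial should favour the neutral phenol, leaving a proton available. The His tag is unlikely to distinguish the variant from similarly tagged wild type. ATP at 50 µM is probably subsaturating, which slows both enzymes, and any substrate depletion would bring their endpoints closer together.

Expect substantial light-driven cAMP production, of the same order as wild type, with roughly half its rate as a planning figure. Do not use this variant as the low-cAMP control. The number is uncertain by severalfold, but I am fairly confident that the risk of appreciable activity makes it unsuitable.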